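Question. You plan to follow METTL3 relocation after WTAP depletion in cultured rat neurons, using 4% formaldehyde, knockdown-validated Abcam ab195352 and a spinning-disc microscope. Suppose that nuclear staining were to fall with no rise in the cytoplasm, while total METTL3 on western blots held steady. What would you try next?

Model answer. Protein would be accounted for when unfolded, but missing when probed in place. This suggests an access problem, since a site crowded by other molecules goes uncounted. Ligands on nanoparticles, for example, capture protein poorly when their tethers are no longer than the surrounding polymer coat, probably because they sink into it.

The epitope may be similarly submerged among cytoplasmic partners, though this is unproven. Real relocation would then be dismissed.

I would change antibody. Despite its specificity, and its detection of both pools on blots, ab195352 stains essentially only nuclear METTL3, and I suspect that this holds in neurons. I would restain with Proteintech 15073-1-AP, blot fractions with purity markers, and follow tagged METTL3 by its tag. If the protein moves, all three should show cytoplasmic gain.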